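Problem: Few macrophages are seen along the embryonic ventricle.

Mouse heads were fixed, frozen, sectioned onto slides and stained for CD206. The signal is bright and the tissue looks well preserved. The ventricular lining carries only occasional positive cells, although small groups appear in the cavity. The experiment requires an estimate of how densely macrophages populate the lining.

Most people first try gentler washes or stickier slides. Neither can be trusted, because these macrophages have no tissue around them and come loose during processing, even in sections of whole heads. The groups in the cavity may be formerly attached cells that landed on the glass. Staining bare floating sections also strips cells, in patches.

Start again with a fixed brain, keeping its ventricles closed, and set it in agarose. Cut vibratome slices of roughly 500 µm. Now make the decisive move: with as little handling as possible, drip more agarose over each slice so that gel holds the newly exposed cells in place. Add a coverslip until it sets, then take the coverslip off.

Stain the encased slice for CD206 and ZO-1, adding Iba1 if there is no reporter. Take confocal stacks in evenly labeled regions clear of the cuts, and divide attached cells by surface area. Validation is still sparse, so compare reporter slices before and after staining if you can.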